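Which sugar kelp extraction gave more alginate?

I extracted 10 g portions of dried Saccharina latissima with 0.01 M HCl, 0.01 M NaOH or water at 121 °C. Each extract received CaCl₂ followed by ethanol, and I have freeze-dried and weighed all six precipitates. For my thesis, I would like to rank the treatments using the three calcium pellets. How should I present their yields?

Calcium pellets are not necessarily alginate. Your acid and alkali pellets could hold more fucose than mannuronic acid, making their weights severalfold overestimates and scrambling the ranking. The supporting data are few, so check your own material.

Run sugar chromatography on hydrolysates of all six solids, as calcium can also leave alginate behind. Add the mannuronic and guluronic acid masses in each whole solid, correct for recovery using an alginate standard, multiply by 0.907 and divide by 10 g. Until then, label the pellets "CaCl₂-precipitated solids, alginate content undetermined" and leave the treatments unranked.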